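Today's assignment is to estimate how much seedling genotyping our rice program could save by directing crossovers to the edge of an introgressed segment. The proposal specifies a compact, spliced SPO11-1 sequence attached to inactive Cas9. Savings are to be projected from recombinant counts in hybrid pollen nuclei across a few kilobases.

I cannot credit savings to a cDNA fusion, which may not function in rice. I will request the intron-containing gene and proof that the fusion makes spo11-1 nulls fertile.

Screening costs scale inversely with the real crossover rate, yet perhaps half the pollen calls could be spurious. I need mixed parental pollen typed in parallel, with its rate subtracted from both hybrids. Relative cost is then (control − background)/(test − background).

Since other groups' outcomes vary, I will confirm the gain in progeny before cutting our budget.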